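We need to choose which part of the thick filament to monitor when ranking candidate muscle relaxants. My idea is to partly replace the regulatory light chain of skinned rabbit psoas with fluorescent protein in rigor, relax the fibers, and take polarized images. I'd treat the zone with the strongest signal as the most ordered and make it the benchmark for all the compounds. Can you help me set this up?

Your benchmark could end up marking label uptake, since partial rigor exchange makes this subunit brightest near the filament's center. Other labs' results are mixed, so check for that bias by blurring an evenly labeled model with your measured optics and comparing total intensities. Fit separate zonal densities if they differ. Next, record every pairing of parallel and perpendicular illumination and detection to obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the dye's angle from the filament axis. Overall brightness drops out of this quantity. Choose your benchmark zone from P2, fitted with your blur.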